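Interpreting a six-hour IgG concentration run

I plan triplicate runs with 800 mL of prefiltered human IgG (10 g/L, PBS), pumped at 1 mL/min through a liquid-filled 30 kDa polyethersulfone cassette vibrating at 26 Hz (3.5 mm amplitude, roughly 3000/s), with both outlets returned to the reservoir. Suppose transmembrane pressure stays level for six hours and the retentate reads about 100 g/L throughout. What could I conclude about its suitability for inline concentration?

The mass balance comes first. With essentially complete IgG retention, concentrating 10 g/L to 100 g/L at a feed of 1 mL/min gives 0.1 mL/min of retentate and 0.9 mL/min of permeate. Returning both keeps the reservoir near 10 g/L, apart from cassette hold-up. Level pressure at these flows means that hydraulic resistance is not rising appreciably.

Recirculation could flatter this result if the membrane removed a scarce foulant early and then saw only cleaned feed. That would require substantial turnover, but six hours moves just 360 mL, or 0.45 reservoir volumes. Even with complete foulant capture from a well-mixed reservoir, the membrane would receive roughly 80% of the load delivered by fresh feed. This difference is unlikely to conceal serious fouling.

Vibration could also aggregate IgG without changing the concentration reading. However, 3000/s is far below the shear needed to unfold IgG, and a liquid-filled cassette lacks the air interface that usually drives agitation damage. Substantial aggregation is therefore unlikely, although a product-quality claim would need size-exclusion and particle measurements on the retentate.

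The result would support suitability for inline concentration under the tested conditions: stable, roughly tenfold concentration in one pass for six hours, processing about 3.6 g of IgG and delivering about 6 mL/h at 100 g/L, with no evident progressive fouling. Longer operation, higher flux and other feeds would need their own runs.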